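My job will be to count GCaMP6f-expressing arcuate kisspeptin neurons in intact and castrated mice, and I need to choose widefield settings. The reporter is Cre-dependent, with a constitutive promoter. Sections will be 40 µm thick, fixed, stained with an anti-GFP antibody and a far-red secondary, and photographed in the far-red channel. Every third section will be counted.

I'm comparing hormonal states with an activity sensor as the label. A sensor's brightness can shift with the cell's condition even when its amount doesn't, taking one group off scale. In live slices these neurons can be severalfold brighter after gonadectomy, possibly through altered resting calcium, and can saturate the camera when stimulated.

But that needs the light to come from working GCaMP6f in living cells. Mine comes from a dye on an antibody, which tracks the protein, and protein levels appear similar between groups.

Routine immunofluorescence setup will do. I'll stain the groups together, choose a nonsaturating exposure on a well-stained section, keep it throughout, and count blind.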